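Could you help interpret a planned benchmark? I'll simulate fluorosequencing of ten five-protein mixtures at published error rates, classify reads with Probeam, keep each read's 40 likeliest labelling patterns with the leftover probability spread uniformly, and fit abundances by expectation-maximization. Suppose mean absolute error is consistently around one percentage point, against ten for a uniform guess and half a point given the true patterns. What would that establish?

The first consideration is what each step does to the information in a read. In a physical experiment, dyes can quench one another, Edman reagents can destroy fluorophores, illumination bleaches them, and surfaces and washes can lose some peptides preferentially. Here these materials act only through the simulator's error model. Effects included in that model are tested, while omitted ones cannot disturb the result. They could matter considerably on an instrument, so they limit the scope of the claim without undermining the simulation.

The step that does alter the data is keeping only 40 candidates. This discards the ranking among the remaining patterns, and spreading their probability uniformly gives a little weight to implausible ones, which could flatten the fitted abundances. For this to matter, substantial probability would have to lie beyond the fortieth candidate in many reads. Five proteins yield roughly tens to a few hundred distinguishable patterns, and a read's dye counts and drop positions usually exclude most of them, so the tail should be small. More decisively, any damage is already included in the measured error. Perfect knowledge of the patterns improves that error by only half a point, a gap covering read errors, classification and truncation together. Keeping every candidate could be expected to recover only part of it.

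The result would therefore establish that the pipeline, including its 40-candidate shortcut, recovers abundances well in simulated five-protein mixtures at the assumed error rates and read depth. Its error is about a tenth that of a uniform guess and twice that obtained with the true patterns, closing about 95% of the gap between them. One point is about 5% of the average abundance of 20%, although it could be a large relative error for a minor component. Performance on real reads or proteome-scale mixtures would need separate benchmarks.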